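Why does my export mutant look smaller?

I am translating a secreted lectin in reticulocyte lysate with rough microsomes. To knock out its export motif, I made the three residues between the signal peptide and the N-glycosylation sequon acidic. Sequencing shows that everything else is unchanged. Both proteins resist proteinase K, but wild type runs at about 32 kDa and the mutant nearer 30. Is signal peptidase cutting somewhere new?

Most people would start with a cleavage predictor, but that cannot reveal whether a sequon is used. Your acidic residues may block glycosylation while leaving cleavage normal, even though the native receptor-binding motif can allow both.

Make asparagine-to-glutamine versions of wild type and mutant, then resolve their protected bands beside the originals. Three bands level with each other, beneath wild type, indicate a cleaved mutant lacking its glycan. Also digest with Endo H: if your mutant drops, it does carry sugar. Some acidic mutants do, and labs report mixed results, so test yours.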